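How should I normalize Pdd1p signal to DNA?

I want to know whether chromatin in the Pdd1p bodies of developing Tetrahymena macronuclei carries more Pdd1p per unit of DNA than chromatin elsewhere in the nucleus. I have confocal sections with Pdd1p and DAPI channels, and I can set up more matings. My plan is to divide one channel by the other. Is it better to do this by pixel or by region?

Pdd1p bodies stain weakly with DAPI yet intensely with an anti-DNA antibody, so they probably contain concentrated DNA that binds DAPI poorly. Your denominator would be too small precisely where Pdd1p is brightest, inflating the apparent loading. Work by region, but change the DNA label first. There is no established correction factor, and because the cause is unknown, even propidium iodide would need validating against the antibody.

1. Fix cells about 12–14 hours after mixing, using a short time course to catch discrete foci. Most are gone by 15–18 hours.
2. Stain with a sequence-independent antibody to double-stranded DNA, anti-Pdd1p from a different host, and DAPI.
3. Adjust antibody concentration and permeabilization until the contrast between bodies and nucleoplasm stops changing. Bright rims alone may mean incomplete penetration.
4. Draw body regions on single sections using only Pdd1p. Fill holes in any DAPI nuclear mask so that the bodies are retained.
5. For each channel, use those same regions to calculate R = (mean body intensity − background) / (mean nucleoplasm intensity − background). Report both DNA ratios, expecting above 1 with the antibody and below 1 with DAPI.
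6. Verify that DNase removes the antibody signal while RNase leaves it. Also omit the anti-DNA antibody, since Pdd1p signal leaking into that channel would corrupt your denominator.
7. On parallel slides, perform FISH for a repeated eliminated element, then immunostain Pdd1p. Overlap places that DNA in the bodies, without measuring total DNA or demonstrating excision.

You can then divide the Pdd1p R by the anti-DNA R, calling the result a relative staining index. It cannot give molecules per unit of DNA, because antibody binding depends on accessibility and conformation. The underlying evidence is qualitative imaging and this is not a validated assay, so show your controls alongside it.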